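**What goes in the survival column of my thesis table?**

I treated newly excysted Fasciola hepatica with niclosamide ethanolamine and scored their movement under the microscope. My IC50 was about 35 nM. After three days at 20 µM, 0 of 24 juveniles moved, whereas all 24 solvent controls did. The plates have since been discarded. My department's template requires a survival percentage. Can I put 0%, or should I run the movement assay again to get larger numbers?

**Best answer**

Write "0/24 moving; survival not determined", even though the template wants a percentage. Niclosamide can hold juveniles motionless for days without killing them, including at hundreds to a thousand times its motility IC50. Many of yours may have been alive. The evidence is too limited to guess how many, and larger movement counts would leave the same uncertainty.

If you repeat the experiment, finish with a viability stain. Right after scoring at 72 hours, wash the flukes three times with phosphate-buffered saline at 37°C. Give them 20 minutes in the dark at 37°C with 4 µg/mL propidium iodide and 0.5 µg/mL fluorescein diacetate, and capture both fluorescence channels. Purely green flukes are viable, purely red ones are dead, and mixed ones get their own row. Check for green solvent controls and red killed controls. Your column then takes 100 × viable / examined, with counts and replicates.

Until then, your thesis can conclude that the compound potently inhibits motility, but it should not call it flukicidal.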